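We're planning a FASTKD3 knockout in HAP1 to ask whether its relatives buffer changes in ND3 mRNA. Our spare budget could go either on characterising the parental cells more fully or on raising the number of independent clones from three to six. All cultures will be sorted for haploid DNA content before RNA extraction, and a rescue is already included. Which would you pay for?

Most people would ask about HAP1 turning diploid, but your sorting keeps ploidy matched.

Consider instead that all your samples have one source. Replication exposes accidents that differ between samples, while anything inherited from the source repeats faithfully and looks like a solid result. Rescue is equally blind, since it only returns cells to where they began.

Your question presumes that five relatives are available to buffer the loss. Yet unedited HAP1 sometimes has no detectable FASTKD2. Labs have obtained different answers on this, and nobody knows how common it is. If your stock is like that, six clones would each lack two members, just as three would. Should the two proteins overlap in function, you could underestimate buffering, by an amount that hasn't been established.

So spend the money on the parent, and do it before editing. Measure FASTKD3 and all five relatives at both the mRNA and protein level. Put 143B next to your cells, so that you can tell missing FASTKD2 from a failed assay, and blot isolated mitochondria alongside whole cells, with a mitochondrial loading control. If FASTKD2 is undetectable, say so in the paper, and express it in both parent and knockout. A smaller ND3 shift in that pair would argue for compensation.

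Keep enough antibody to survey the family in your three clones and the rescue. FASTKD3 loss can pull FASTKD5 down, and other relatives might rise, so verify that rescue corrects any such shifts.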